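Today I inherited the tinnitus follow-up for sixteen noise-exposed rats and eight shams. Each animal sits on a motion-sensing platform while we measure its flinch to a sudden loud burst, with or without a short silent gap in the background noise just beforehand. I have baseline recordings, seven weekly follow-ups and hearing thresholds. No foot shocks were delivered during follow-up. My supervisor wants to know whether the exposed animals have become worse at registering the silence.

Seven weeks without shock makes me pause over whether the baseline is still a fair reference. It would not be if these rats had been punished into withholding licks during silence. That learned restraint weakens once punishment ends, so even shams cross their old cutoff, and daily testing needs the same mild, intermittent, capped shocks throughout.

But my measurement is a startle reflex. A preceding gap inhibits it without any training, so there is no punished habit to extinguish and no reason to introduce shock.

I will go ahead with the standard analysis. For each rat, session and background, I will calculate gap inhibition as 1 − (mean startle with a gap / mean startle without one). Then I will compare change from baseline between exposed and sham animals, treating sessions as repeated measures within each rat.

As always, I will check that no-gap startles remain well above the platform's noise floor and that the rats can hear the background. If inhibition falls, I will report impaired gap inhibition, which does not by itself prove tinnitus.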